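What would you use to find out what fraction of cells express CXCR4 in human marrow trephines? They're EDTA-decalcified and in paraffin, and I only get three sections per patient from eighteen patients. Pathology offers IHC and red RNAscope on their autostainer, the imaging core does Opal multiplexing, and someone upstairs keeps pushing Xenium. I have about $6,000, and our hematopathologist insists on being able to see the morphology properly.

I'd use chromogenic IHC on the pathology autostainer. It measures protein, works well after EDTA and gives your hematopathologist familiar morphology.

- Ask for the rabbit monoclonal UMB2. Titrate it on tonsil and spare EDTA-decalcified marrow before touching study sections.
- Stain one section per patient in a single run, leaving two in reserve.
- Scan at 40x and count positive cells over all nucleated cells in QuPath, excluding bone and crushed areas. Have your hematopathologist check the segmentation and threshold.
- Decide beforehand whether cytoplasmic staining counts alongside membrane staining, since CXCR4 internalizes.

At typical core rates, expect roughly $1,500 to $3,000 including optimization and scanning, but get a quote.

UMB2 binds poorly when the receptor's tail is phosphorylated, so it can undercount. If staining is unconvincing, use red RNAscope on the second section and PPIB on the third, with dapB on spare marrow. That also preserves morphology, but gives the fraction expressing mRNA. Dark, crowded marrow nuclei can hide red dots in brightfield, so before calling cells negative, image the same slides through a TRITC/Cy3 filter, where the red product fluoresces. Set the threshold from dapB at the same exposure.

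Opal is better only if you need to know which lineages express CXCR4, and marrow autofluorescence makes it harder to read. Xenium would probably exceed your budget and is more than one marker needs.

Have the sections cut shortly before staining, onto high-adhesion slides, because trephines lift easily.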